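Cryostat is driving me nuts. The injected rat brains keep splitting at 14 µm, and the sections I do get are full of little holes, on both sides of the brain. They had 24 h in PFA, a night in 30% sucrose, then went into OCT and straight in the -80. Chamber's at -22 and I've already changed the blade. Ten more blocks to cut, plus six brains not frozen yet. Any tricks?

This sounds like ice crystal damage, since the holes are on both sides. One night in sucrose is rarely enough for a whole rat brain, and freezing in the -80 is slow enough for large crystals to grow. Cutting too cold may be adding to the splitting.

Leave the six unfrozen brains in 30% sucrose in PBS at 4°C until they sink, usually three to five days. Trimming to a 5 mm slab around the injection speeds up both infiltration and freezing. Blot, let them sit in OCT for 30 minutes, then freeze the molds in isopentane cooled to about -45°C with dry ice. Take them out once solid white, since overcooling can crack them. Powdered dry ice also works. Freeze and cut one before committing the rest.

For the ten blocks, let one equilibrate in the cryostat for an hour at about -18°C, then cut slowly at 20 to 25 µm. Briefly warming the face with a gloved thumb is a quick test: if the next section holds together, the block was too cold. If splits always line up with one spot on the blade holder, clean or replace the anti-roll plate.

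Warming won't remove existing holes, so check a freshly cut section under the microscope. If it's spongy and still won't hold together, try 30 to 40 µm straight onto charged slides, or tape transfer if you need 14 µm. As a last resort, thaw your least valuable block in cold 30% sucrose, let it sink and refreeze it quickly, which may improve the cutting.

Those ten will probably still do for locating injections and mapping spread, but save fine morphology for the other six. If they belong to different experimental groups, be careful comparing measurements across the two freezing methods.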